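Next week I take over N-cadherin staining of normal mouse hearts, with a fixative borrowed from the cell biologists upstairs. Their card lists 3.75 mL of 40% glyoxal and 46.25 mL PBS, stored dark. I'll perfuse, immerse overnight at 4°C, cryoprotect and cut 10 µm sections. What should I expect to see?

A recipe is crossing from one sort of specimen to another, and that can bring along additives that harm the new tissue. Cell fixatives based on glyoxal usually contain acetic acid, which in mouse heart leaves N-cadherin with about a sixth of its contrast.

For that to happen, the acid has to be in the bottle. The card's two ingredients make up the full 50 mL, so no acid or ethanol is added. This is already plain 3% glyoxal, the recommended starting fixative for heart.

I expect distinct bands at the fiber ends, with peaks roughly three times the neighbouring valleys. I'll make it up exactly as the card says.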